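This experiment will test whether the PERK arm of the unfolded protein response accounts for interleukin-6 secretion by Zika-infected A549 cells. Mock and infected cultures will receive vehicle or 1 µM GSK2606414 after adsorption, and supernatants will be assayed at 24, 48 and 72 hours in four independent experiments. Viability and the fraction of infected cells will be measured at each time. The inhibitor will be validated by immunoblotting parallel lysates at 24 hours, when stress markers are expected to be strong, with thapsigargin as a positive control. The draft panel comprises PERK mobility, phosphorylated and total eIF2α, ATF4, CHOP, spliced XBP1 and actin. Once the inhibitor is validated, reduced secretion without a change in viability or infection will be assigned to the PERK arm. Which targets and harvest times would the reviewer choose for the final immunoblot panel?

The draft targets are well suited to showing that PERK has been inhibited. Assigning secretion to that arm also requires that the others be spared for as long as supernatant is collected. One early harvest cannot show this, and work with the compound in Zika-infected A549 cells gives a specific, purely empirical warning. IRE1α phosphorylation can look unchanged at 24 hours yet be partly reduced at 48 and 72, and titration may not yield a selective dose. The observation rests on little replication and has no established mechanism. Spliced XBP1 is a poor substitute for checking it, because in this system it fades late, as do ATF4 and CHOP, while the sensors remain phosphorylated.

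A late fall in interleukin-6 could thus be credited to PERK when two sensors had been affected.

The final panel should include PERK mobility, phosphorylated and total IRE1α, phosphorylated and total eIF2α, cleaved ATF6 and actin at 24, 48 and 72 hours. It should cover all four conditions, plus thapsigargin with and without drug, and the remaining draft markers can stay on the 24-hour blot. If the ratio of phosphorylated to total IRE1α drops against vehicle, PERK depletion should reproduce the secretion result before a single arm is named.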